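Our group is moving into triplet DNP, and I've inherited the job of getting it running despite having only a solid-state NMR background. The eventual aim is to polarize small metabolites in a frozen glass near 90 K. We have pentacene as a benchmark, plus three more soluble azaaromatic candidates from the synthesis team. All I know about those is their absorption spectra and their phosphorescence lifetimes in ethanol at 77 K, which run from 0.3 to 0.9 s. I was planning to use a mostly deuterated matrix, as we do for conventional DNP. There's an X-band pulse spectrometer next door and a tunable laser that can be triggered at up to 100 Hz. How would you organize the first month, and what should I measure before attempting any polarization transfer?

I'd spend the month finding out whether any candidate combines strong polarization with fast enough recycling. Pentacene's triplet decays in tens of microseconds, but your lifetimes suggest repetition rates of 1 Hz or less. At 100 Hz, you risk accumulating thermalized triplets that relax your nuclei.

- In week one, learn transient and echo-detected EPR on roughly 0.05 mol% pentacene in p-terphenyl, exciting near 590 nm at room temperature.
- In week two, record each candidate's spectrum at 90 K, starting at 1 mM, 1 mJ and 0.2 Hz. Use degassed ethanol, or 60:40 glycerol/water if solubility allows. Fit zero-field splittings and populations in EasySpin, favoring narrow, strongly polarized spectra.
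- In week three, measure echo amplitude against laser delay and repetition rate, plus nutation frequency. Polarization can vanish long before phosphorescence does, and its decay sets your transfer window.
- In week four, measure proton T1 near 0.35 T with metabolite present, both dark and illuminated. Your deuterated matrix is sensible, since fewer protons share the limited polarization supply, so start at 90%. Deuteration may also lengthen your candidates' lifetimes, because even weak decay through the solvent matters for triplets this slow. Remeasure them in that glass first, and allow five lifetimes between flashes.

Check the hardware now, because the integrated solid effect needs a field sweep or microwave chirp, with proton detection near 15 MHz. If all three candidates recycle too slowly to compete with proton relaxation, establish transfer with pentacene and ask for a soluble pentacene or diazapentacene derivative.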